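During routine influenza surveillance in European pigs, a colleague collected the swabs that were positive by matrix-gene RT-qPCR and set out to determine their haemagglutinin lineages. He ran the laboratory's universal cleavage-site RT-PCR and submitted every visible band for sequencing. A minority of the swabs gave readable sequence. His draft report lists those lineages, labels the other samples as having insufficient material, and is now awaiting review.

The label "insufficient material" is premature. Universal primers validated mainly on avian influenza can miss most European swine swabs, however strong. If low-Cq failures amplify another segment, suspect mismatch. Instead of trying another degenerate universal pair, pool four pairs, one each for avian-like H1, human-like H1, pandemic H1 and H3. Design them from recent regional alignments to span 180–230 bases across the cleavage site, and use 0.2 µM per primer. Expect to type most swabs below Cq 30 but few above. Evidence is limited, so pilot all four lineages first.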